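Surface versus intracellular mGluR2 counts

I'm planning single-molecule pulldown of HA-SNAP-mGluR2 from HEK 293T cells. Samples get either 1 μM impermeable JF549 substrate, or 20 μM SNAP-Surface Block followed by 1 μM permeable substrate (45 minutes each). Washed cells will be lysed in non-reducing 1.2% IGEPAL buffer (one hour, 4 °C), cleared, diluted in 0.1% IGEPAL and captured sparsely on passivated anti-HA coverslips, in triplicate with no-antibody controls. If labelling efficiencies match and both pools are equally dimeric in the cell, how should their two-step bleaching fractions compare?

The comparison depends on dimers keeping their original partners after lysis. Exchange would pair labelled subunits with unlabelled or blocked ones and turn two-step spots into one-step spots. To matter, a substantial fraction would have to separate within the few hours of handling. However, mGluR2 dimers are held by an intersubunit disulfide as well as an extensive extracellular interface, and cold, non-reducing, non-ionic detergent should preserve both. The disulfide forms in the endoplasmic reticulum, so it also protects assembled intracellular dimers. Association between dimers is likewise disfavoured by detergent and dilution from roughly nanomolar lysate concentrations towards the picomolar range. Neither process should shift the counts appreciably.

Incomplete blocking could let surface receptors into the intracellular sample. Even at a modest rate constant of roughly 10^3 per molar per second, 20 μM blocker has a half-time of about 35 seconds, against 45 minutes allowed, and it exceeds the receptor by thousands-fold. Trafficking during the incubations could blur the pools somewhat, but dimers move as units, with both subunits sharing the same exposure. That mainly changes which pool a dimer is assigned to, with little effect on its step count.

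Unequal abundance could also matter if one sample produced more overlapping spots. At roughly 0.05 spots per square micrometre and a resolution radius of 0.3 μm, chance overlap is only about 1 to 2%. Dark receptors occupy antibody sites but add no steps, so adjusting each dilution to a similar sparse density is sufficient.

The two pools should therefore give about the same two-step fraction. For complete dimers with a probability p that each subunit carries a detectable dye, the fraction among visible spots is p/(2 − p), or about 54% at p = 0.7 and 67% at p = 0.8. Most remaining spots will bleach in one step because of incomplete labelling. The samples may differ in spot number at equal dilution, but their step distributions should match.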